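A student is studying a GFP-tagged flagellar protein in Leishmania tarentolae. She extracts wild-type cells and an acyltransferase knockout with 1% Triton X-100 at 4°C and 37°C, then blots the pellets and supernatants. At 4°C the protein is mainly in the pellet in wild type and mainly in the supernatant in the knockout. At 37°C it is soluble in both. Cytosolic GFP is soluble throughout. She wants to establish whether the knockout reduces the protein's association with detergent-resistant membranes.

Cold and warm extractions can conceal a difference when the protein pellets in both strains at 4°C and dissolves in both at 37°C. Weak and strong association then look alike, and an intermediate temperature is needed to separate them. Here, however, the knockout already releases the protein in the cold. The usual two temperatures resolve the difference, so the student should keep them and quantify it.

1. Grow at least three independent mid-log cultures of each reporter strain, with matching cytosolic GFP controls.
2. Wash the cells and resuspend them at 10⁷/mL in 150 µL of 1% Triton X-100 in PBS, already at 4°C or 37°C. Hold them at that temperature for 10 minutes.
3. Centrifuge at 1,000 × g for 5 minutes and save the supernatant. Resuspend the pellet in 150 µL of extraction buffer. This is the insoluble fraction.
4. Clear the supernatant at 17,000 × g for 10 minutes at the extraction temperature. This gives the soluble fraction.
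5. Add 50 µL of 4× sample buffer to each fraction, heat at 95°C for 5 minutes, and load 35 µL for western blotting.
6. Subtract the background from each band and divide the pellet signal by the soluble signal. Compare the strains' 4°C ratios with Welch's t-test.

Confirm in every replicate that cytosolic GFP stays soluble, since its presence in the pellet suggests incomplete lysis or carryover. The tagged protein should also continue to dissolve at 37°C, which argues against aggregation or cytoskeletal binding.

A reproducibly lower ratio in the knockout supports reduced association. Use microscopy to check whether the protein still reaches the membrane. Extraction alone cannot separate reduced acylation from changes in lipids or anchoring proteins, and detergent resistance remains only a proxy for rafts in living cells.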